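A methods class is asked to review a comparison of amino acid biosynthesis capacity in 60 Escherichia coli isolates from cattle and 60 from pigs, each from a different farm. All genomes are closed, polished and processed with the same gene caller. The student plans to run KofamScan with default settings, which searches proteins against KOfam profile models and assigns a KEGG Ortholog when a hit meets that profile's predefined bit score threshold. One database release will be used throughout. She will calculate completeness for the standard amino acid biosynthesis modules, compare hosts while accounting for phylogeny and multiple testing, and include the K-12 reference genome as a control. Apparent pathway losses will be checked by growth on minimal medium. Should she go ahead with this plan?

The comparison would mislead if something other than biosynthetic capacity differed between cattle and pig isolates and reached the module scores. Assembly quality and gene calling are the usual routes, but all genomes are closed, polished and processed alike, with one database release. Separate farms remove shared-farm replication, and unequal representation of lineages is addressed by the phylogenetic analysis.

Fixed bit score thresholds deserve a closer look, because they can reject divergent but functional proteins. If one host carried more divergent enzymes, its isolates would appear to have lost pathways. These are conserved core genes within E. coli, however, a species very well represented in KEGG, so host-associated variation is unlikely to push many across a threshold. A badly calibrated profile or unsuitable module definition would probably affect both groups and show up as a gap in K-12. A false loss confined to one lineage would be exposed by growth on minimal medium.

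Host also brings differences in diet, antibiotic exposure and plasmid content. Extra gene copies on plasmids cannot raise an already complete module, while gene loss driven by diet would be part of the host difference being sought. Neither undermines the comparison.

The reverse error is possible, since a gene with an inactivating substitution can still match its profile, and testing only apparent losses would miss it. That limits completeness to a statement about encoded pathways, which is what this analysis sets out to compare. It does not warrant phenotyping every isolate.

Finally, most E. coli make all their own amino acids, so both groups will probably score at or near the maximum. Finding little or no host difference would then be a credible answer to the question, with no implication that the method had failed.

None of these possibilities provides a likely route to a false conclusion that the design leaves open, and confidence in the plan is high. She should go ahead as written.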